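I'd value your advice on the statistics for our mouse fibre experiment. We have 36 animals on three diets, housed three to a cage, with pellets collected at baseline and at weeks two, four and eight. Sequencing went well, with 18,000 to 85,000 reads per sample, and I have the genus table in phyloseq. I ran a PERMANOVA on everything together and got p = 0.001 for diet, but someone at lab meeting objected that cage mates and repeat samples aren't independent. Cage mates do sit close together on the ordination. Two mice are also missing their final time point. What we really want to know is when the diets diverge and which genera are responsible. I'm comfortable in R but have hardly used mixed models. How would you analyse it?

I'd treat the cage as the experimental unit, since diet was assigned by cage. Your colleague is right: you have twelve replicates, presumably four per diet.

For timing, average cage mates' relative abundances at each time point and run adonis2 on Bray-Curtis distances separately for each week. Use baseline to check for existing differences, apply Holm correction to the three later tests, and report R² alongside a betadisper check. Pairwise comparisons of four cages against four can't give p below about 0.03, so emphasise effect sizes.

For genera, keep those present in at least 20% of samples and use LinDA, in the MicrobiomeStat package, on the individual counts with `~ diet * week + (1|cage) + (1|cage:week) + (1|mouse)`. Make week a factor with baseline as reference, and give every mouse and cage a unique ID. The random terms handle shared housing and repeat sampling, while the interactions show which diets have changed differently by each week. Control the false discovery rate across genera and contrasts. Keep the two incomplete mice, as the model uses whatever samples they have.

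Singular fit warnings usually just mean a variance is near zero. If fitting proves troublesome, compare each cage's mean change in centred log-ratio abundance by ordinary ANOVA. Plot the cage trajectories too, because the first significant week isn't necessarily when divergence began.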